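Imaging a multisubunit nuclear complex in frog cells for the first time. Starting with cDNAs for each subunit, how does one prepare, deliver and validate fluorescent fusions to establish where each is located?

I'd tag each subunit with monomeric EGFP and inject the mRNAs separately into Xenopus oocytes, whose huge nuclei make nucleoli, other nuclear bodies and chromosomes easy to distinguish.

- Clone each cDNA into pCS2+ with a short flexible linker, making both N- and C-terminal fusions, since either may block assembly. Sequence them, linearize beyond the polyadenylation signal, and transcribe capped RNA with SP6 polymerase. Check for a single band and store aliquots at -80°C.
- Inject 5 to 10 ng in about 25 nl into the cytoplasm of defolliculated stage IV to VI oocytes, using 20 to 30 per construct. Incubate at 18°C in modified Barth's saline for 24 to 48 hours.
- Dissect nuclei under mineral oil and image promptly by confocal, with a spacer under the coverslip. Oil retains soluble protein, whereas fixed nuclear spreads are better for chromosomes and antibody staining.
- Coexpress mCherry markers, such as fibrillarin for nucleoli and coilin for histone locus and Cajal bodies. Include uninjected, GFP-only and single-color controls.

To validate each fusion, blot a few nuclei for full-length protein and immunoprecipitate with anti-GFP to confirm that it binds endogenous partners. The strongest evidence for location is agreement between both tag orientations and antibody staining of the native protein. Repeat with oocytes from three frogs.

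Titrate the RNA over a tenfold range (1 ng often suffices) and use the lowest dose you can image, because excess subunit can flood the nucleoplasm or accumulate nonspecifically in nucleoli. If one stays diffuse or cytoplasmic, allow another day for exchange with the endogenous pool, then try coinjecting its partners. If GFP disrupts it at both ends, use a small HA tag and immunostain.

Oocyte nucleoli are already assembled, so a true resident such as dyskerin can stay diffuse while its partners accumulate, probably because existing complexes rarely exchange their cores. If your complex is nucleolar, pilot its core subunits in embryos too, where dividing cells build new complexes, before blaming the tag or concluding that they're absent. Inject 100 to 500 pg at the one- or two-cell stage and image a day later, after gastrulation.

For somatic localization or cell cycle behavior, transfect A6 or XTC cells instead, using the same plasmids, which carry a CMV promoter. Whichever you choose, get one well-characterized subunit working first as your positive control.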